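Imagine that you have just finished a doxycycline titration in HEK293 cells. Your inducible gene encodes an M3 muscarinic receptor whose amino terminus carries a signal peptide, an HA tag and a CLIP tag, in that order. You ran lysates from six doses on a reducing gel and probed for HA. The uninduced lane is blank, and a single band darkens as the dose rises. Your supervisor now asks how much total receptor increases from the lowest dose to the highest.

If you simply quantify that band, you may report the increase in a minor, immature pool. Anti-HA can fail to recognize the abundant mature, N-glycosylated form, even on a denaturing blot. And if the immature share changes with dose, your fold change is wrong too.

So probe those lysates with an anti-SNAP antiserum that also binds CLIP. Add two lanes, one of parental cells and one of cells kept in about 6 µM tunicamycin throughout induction. Anything in the parental lane is not your tagged receptor. Because tunicamycin prevents N-glycosylation, the mature band, around 110 kDa for this kind of construct, should give way to a faster one. Read that control on the anti-SNAP blot, since an antibody cannot show you the loss of something it never saw.

Now subtract background, add the mature and immature signals, and divide by your loading control. Compare that number across doses.

Does every HA antibody behave this way? We don't know, because the evidence is narrow. Run yours alongside anti-SNAP, and use it only if the patterns agree.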